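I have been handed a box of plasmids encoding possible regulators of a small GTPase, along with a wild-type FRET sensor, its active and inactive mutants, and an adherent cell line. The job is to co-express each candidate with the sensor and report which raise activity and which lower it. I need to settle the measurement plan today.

Above all, I must keep cells attached when testing GAPs. Trypsinizing for a cuvette reading can itself drop a nearly fully active sensor to baseline, leaving inactivators nothing to lower. That is known for overexpressed TC10 sensor in HEK293T cells, but mine may differ. I will therefore measure the acceptor/donor ratio R for sensor alone, attached and detached, and calculate (R − R_inactive)/(R_active − R_inactive) using identically prepared mutants. GAP testing needs a value near one. If detachment brings it near zero, I will use those suspensions to find GEFs.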